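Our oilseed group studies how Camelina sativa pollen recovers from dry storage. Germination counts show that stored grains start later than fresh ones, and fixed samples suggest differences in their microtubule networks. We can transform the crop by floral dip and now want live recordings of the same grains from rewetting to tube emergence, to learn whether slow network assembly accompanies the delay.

Choose a reporter that resolves filaments inside the grain, starting with LAT52::mCherry-MBD, the MAP4 microtubule-binding domain tagged at its N-terminus.

The choice follows from the measurement. Apparent assembly time is the first frame in which filaments rise above background. A reporter that stays diffuse therefore makes an assembled network look absent. In the related Arabidopsis, tubulin fusions behave this way in grains, including natively expressed pollen isoforms in their respective mutants. EB1 reporters also fail, whereas MBD marks grains and tubes.

A binding domain can also create bundles, which could distort the timing. Hence you should keep moderately expressing, homozygous lines with normal germination, elongation and seed set.

Finally, timing needs a zero. Record dry grains in a humid dish, add germination medium with 0.5% agarose, and subtract the wetting time from the time filaments first appear.

Even Arabidopsis findings are mixed across labs, so treat Camelina as untested. Before comparing storage treatments, match your reporter to anti-β-tubulin staining in untransformed grains and tubes.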